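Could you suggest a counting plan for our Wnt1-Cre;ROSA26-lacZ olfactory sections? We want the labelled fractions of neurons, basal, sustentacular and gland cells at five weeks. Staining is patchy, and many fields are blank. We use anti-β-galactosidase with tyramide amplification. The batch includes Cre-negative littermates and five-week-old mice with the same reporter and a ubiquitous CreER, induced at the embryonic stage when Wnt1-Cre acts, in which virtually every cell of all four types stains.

You can count these slides as they are. Blank cells mislead when a reporter fails to recombine at the relevant stage or goes undetected in a mature cell type. For example, CAG-CAT-EGFP can miss olfactory neurons while marking adjacent cells under Wnt1-Cre or P0-Cre, although ROSA26-lacZ reveals some with P0-Cre. Labs differ on this, so it deserves a local check, and your induced mice already supply one. They show timely recombination and five-week expression in every type you score. You do not need another reporter cross.

1. Fix the threshold using the Cre-negative littermates.
2. Take evenly spaced sections through the whole cavity, choosing fields without viewing the reporter channel.
3. For each cell type, divide double-positive cells by all marker-positive cells, keeping the blank fields in the totals.
4. Report each mouse's fractions, followed by the mean and spread across mice.

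Read unstained cells as lying outside the Wnt1-Cre lineage. As usual, describe stained cells as having a history of Cre activity.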